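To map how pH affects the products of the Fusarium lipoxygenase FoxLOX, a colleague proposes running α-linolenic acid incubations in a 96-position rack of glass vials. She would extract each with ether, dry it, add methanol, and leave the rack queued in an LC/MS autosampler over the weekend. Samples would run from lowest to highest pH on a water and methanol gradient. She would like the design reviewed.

Test the sample solvent on one fresh extract before filling the rack. Inject a third of it at once, prepared without methanol and eluted with water and acetonitrile. Dissolve the remaining thirds in methanol and in dry acetonitrile, and leave them side by side in the autosampler. Inject each on that same gradient after a few minutes and after three days, following m/z 323 in negative mode.

That is the calculated ion for two 9-methoxy-16-hydroxy triene acids, which occur in equal amounts when ether extracts of FoxLOX lysate and α-linolenic acid are handled in methanol. The solvent is their likely source. How quickly they form is unsettled, and in her design waiting time rises with pH, so a change in the vial could pass for a pH effect. Shuffling the run order would break that link but would still leave every sample in methanol.

If the pair appears only in the methanol vial, she should switch to small, promptly injected batches in acetonitrile and keep the methanol-free gradient for the whole series.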